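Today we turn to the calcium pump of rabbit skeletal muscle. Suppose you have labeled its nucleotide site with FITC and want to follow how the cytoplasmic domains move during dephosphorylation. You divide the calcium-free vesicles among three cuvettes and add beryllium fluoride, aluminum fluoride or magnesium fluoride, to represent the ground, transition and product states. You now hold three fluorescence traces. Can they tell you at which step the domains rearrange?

Notice that the second cuvette puts fluorescein together with aluminum fluoride. On the gastric proton pump, millimolar aluminum with fluoride can dim this dye heavily, apparently regardless of conformation. You could mistake that for a dramatic transition-state movement. Omitting the fluoride or the label won't warn you, since the interference needs both.

So set that trace aside, and leave the transition state to structural methods. Make real E2P with magnesium and phosphate, under conditions suited to your pump. For that sample and the two remaining analogs, wait seven half-times, correct for drift and dilution, and express the change as a percentage of baseline. Then ask which analog matches real E2P in direction and magnitude.

The quenching chemistry is unproven, and a calcium pump needs its own test. Add each complete mixture to free dye and to denatured labeled vesicles, monitoring pH because acid dims fluorescein. Aluminum earns its place only if neither responds at a fully inhibitory concentration. And please don't subtract the quench, because bound dye may behave differently from free dye.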